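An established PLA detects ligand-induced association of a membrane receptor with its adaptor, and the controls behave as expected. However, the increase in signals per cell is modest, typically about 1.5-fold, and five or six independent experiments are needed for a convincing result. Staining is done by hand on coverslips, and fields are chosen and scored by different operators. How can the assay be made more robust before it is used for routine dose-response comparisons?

Start by taking operator judgment out of field selection and scoring, then reduce staining variation. A 1.5-fold response may be the true biology, so lowering the noise is usually more productive than chasing a brighter signal.

1. Locate the variation. Have each operator score the same images, then image the same coverslips, and compare replicate coverslips within and between days. This shows which step most needs attention.

2. Automate imaging and counting. Use preset positions, focus on a counterstain and collect short, unsaturated z-stacks at fixed settings. Analyze them with one locked CellProfiler or Fiji pipeline. Around 100 to 200 cells per well is a reasonable start, with counts normalized to cell area if size varies. If ligand clusters the receptor, spots may grow larger or brighter, so counts could understate the response. This varies between labs and may not apply to your pair, so compare count, spot area and integrated intensity in vehicle and maximal-dose controls, using one threshold per experiment and no watershed splitting. Lock in whichever separates them most reproducibly.

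3. Move to glass-bottom 96-well plates. Use master mixes, a multichannel pipette and triplicate wells in randomized positions, avoiding the edges. Control amplification time and temperature closely, and never let wells dry. Chamber slides are a good alternative for small series.

4. Standardize the biology. Fix passage range, density and serum starvation, and use single-use ligand aliquots. Run a time course, such as 0, 2, 5, 10 and 30 minutes, since adaptor recruitment can be brief, and stop stimulation by direct fixation.

5. Titrate both primaries for the best stimulated-to-basal ratio. If you are counting, keep dots well separated at the top dose, because merging compresses the response. Then reserve antibody and kit lots.

6. Put vehicle, a maximal reference dose and a negative control on every plate. Express results relative to that plate's reference window, and fit about eight doses, comparing log EC50 and maximum response with experiment as a blocking factor. Independent experiments, rather than cells, are the replicates.

Validate on three separate days with different operators. With a 1.5-fold window, well-to-well variation needs to be around 5% for good single-well discrimination, though replication makes 10% workable. If it stays much higher, use NanoBiT or BRET for routine curves and keep PLA to confirm key doses on endogenous proteins.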